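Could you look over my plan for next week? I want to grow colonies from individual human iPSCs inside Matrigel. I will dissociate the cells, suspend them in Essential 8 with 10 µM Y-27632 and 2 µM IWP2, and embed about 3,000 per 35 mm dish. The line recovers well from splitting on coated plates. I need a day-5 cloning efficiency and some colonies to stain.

Your cells will be isolated in gel, and Essential 8 contains no albumin. In that setting many die despite Y-27632, even if it protects them well on plates. Seeding with albumin as well should bring survival close to that with CloneR.

Dissolve 100 mg human or bovine serum albumin in 10 mL complete E8 (1% w/v) and filter-sterilise. Add 10 µL each of 10 mM Y-27632 and 2 mM IWP2. You can substitute 10% CloneR for the albumin and Y-27632, keeping IWP2.

Suspend the cells in 100 µL of this medium, mix with 100 µL Matrigel, set at 37°C for 30–60 minutes, and cover with 3 mL more medium. Withdraw albumin after 24 hours, continuing IWP2 and, for now, Y-27632. On day 5, calculate efficiency as 100 × colonies / cells seeded, and stain for OCT4, SOX2 and NANOG.

Results vary between labs, so check your line with triplicates of Y-27632 alone, albumin alone, both, and CloneR. If survival stays poor, try supplementing for all five days.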